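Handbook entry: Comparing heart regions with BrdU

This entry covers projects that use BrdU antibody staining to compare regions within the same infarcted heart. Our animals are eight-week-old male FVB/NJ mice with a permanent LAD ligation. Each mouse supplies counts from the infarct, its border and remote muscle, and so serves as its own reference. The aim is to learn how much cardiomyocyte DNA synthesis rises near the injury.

A nucleus becomes BrdU-positive by copying its DNA during the short period after a dose, just as with EdU. The counts therefore reflect the days chosen for dosing. Interstitial cells proliferate early, whereas cardiomyocyte synthesis in this model peaks late in week two.

1. Dose daily on days 12–15 and take hearts on day 17. This matters most, because first-week dosing loses about nine-tenths of the signal or more and can make all regions look alike. The EdU dose is 200 µg intraperitoneally; for BrdU, use the lab's validated dose.
2. Pilot any change of strain, sex, age, injury or treatment. Support for these dates is slim, so stagger four-day windows through three weeks without altering dose or harvest delay. Do not assume they suit neonates or reperfusion.
3. Collect five levels, 500 µm apart, from the ligature toward the apex. Several levels are needed because surviving muscle is patchy.
4. Mark cardiomyocyte nuclei with a Tnnt2 intronic RNAscope probe, ideally 20 pairs, before detecting BrdU. Sarcomeric stains allow adjacent nuclei to be miscounted. Check on spare tissue that the probe signal survives DNA denaturation.
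5. Compute 100 × double-positive / probe-positive nuclei for each region. Pooling would blur the difference between roughly 0.5% at the border and 2% in the infarct, which are peak values.
6. Score about 5,500 border and 1,300 infarct nuclei. Each total gives some 25 positives, and since relative error is 1/√k for k positives, that means 20% error. Pair regions within mice, because the animal is the replicate.
7. Inspect the controls. Interstitial labeling verifies delivery, and remote and sham cardiomyocytes should have almost none. If delivery worked but all cardiomyocytes are blank, suspect the dates.
8. Report DNA synthesis only, because nuclei can replicate without dividing. Evidence of mitosis requires phospho-histone H3 together with condensed chromosomes.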